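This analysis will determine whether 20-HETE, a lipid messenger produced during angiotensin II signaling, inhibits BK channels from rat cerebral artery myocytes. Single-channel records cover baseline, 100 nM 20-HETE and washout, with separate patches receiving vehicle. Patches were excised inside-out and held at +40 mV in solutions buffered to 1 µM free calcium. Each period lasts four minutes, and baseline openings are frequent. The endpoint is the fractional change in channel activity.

Inhibition can be masked when an agonist raises calcium inside an intact cell, because that rise activates BK channels. Such experiments call for holding calcium high with ionomycin before adding the agonist. Here the patches are excised, and the buffered bath fixes calcium at their cytoplasmic face. There is no opposing rise, and baseline activity is sufficient, so we will use the ordinary before-and-after comparison.

For each period, we will calculate NPo = Σ(j × t_j)/T, where t_j is the time spent with j channels open and T is the duration analyzed. Successive segments will be compared to confirm stability. Fractional inhibition will be 1 − NPo(20-HETE)/NPo(baseline).

Each patch will contribute one estimate. We will compare treated and vehicle patches to allow for rundown, reporting the difference with a confidence interval that accounts for patches from the same animal. Recovery on washout will provide further evidence against rundown. A decrease beyond that seen with vehicle will be read as inhibition at the tested voltage and calcium concentration.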